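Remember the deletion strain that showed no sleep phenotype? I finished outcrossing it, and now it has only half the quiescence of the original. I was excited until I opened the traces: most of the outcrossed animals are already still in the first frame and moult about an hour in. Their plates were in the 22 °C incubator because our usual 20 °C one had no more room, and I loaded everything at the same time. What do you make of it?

I think you missed the first half of lethargus, so this isn't evidence of a phenotype yet. Worms develop roughly 15 to 20% faster at 22 °C, which can put them hours ahead. Lethargus normally lasts two to three hours, so animals that are still in the first frame and moult an hour later probably did much of their sleeping before you started recording. That alone could halve the total.

You can check today by aligning the traces on the moult and comparing only the last 45 to 60 minutes before it in both strains. If they look alike, truncation explains the result. Look also at the few outcrossed animals that were active at the start, which should have roughly normal totals. Any remaining difference is only a hint, because growth temperature differed and loading worms during lethargus disturbs their sleep. I wouldn't try to extrapolate the missing part.

For the repeat, grow the outcrossed strain, the original and wild type on the same shelf from egg onwards, ideally for two generations. Use 20 °C if there's room. Otherwise, 22 °C for everything is fine, provided you load earlier. Pick mid-L4s by vulval shape rather than by the clock, and confirm that they are moving and pumping. Aim for about 20 per strain over three nights, with all strains in each run. Decide beforehand to count only animals with at least an hour of activity before lethargus and a recorded exit. Setting up two or three egg lays a few hours apart makes it much easier to have the right stage on the day.

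If the complete recordings match, your original conclusion stands, now in a cleaner background. If the reduction survives, outcrossing may have removed a suppressor, and I'd then compare the line with wild-type siblings from the cross and try a rescue to tie the effect to the deletion. Keep the original strain until you know.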